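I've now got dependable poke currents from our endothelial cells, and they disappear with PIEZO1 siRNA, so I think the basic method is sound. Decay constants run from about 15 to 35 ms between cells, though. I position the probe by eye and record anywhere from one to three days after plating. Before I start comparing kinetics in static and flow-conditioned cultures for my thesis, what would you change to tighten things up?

I'd first standardise indentation depth and time after plating. A range of 15 to 35 ms is ordinary for native PIEZO1 currents, so expect some spread to remain.

Positioning by eye is fine if you define contact consistently. Advance until the surface just dimples, call that zero, then step in 0.5 µm increments, holding for about 300 ms with 10 s between pokes. Keep the same 3 to 4 µm polished probe, angle and ramp speed, and aim beside the nucleus, away from the pipette. Decay often slows with depth, so compare at a fixed distance beyond threshold, say 1 to 2 µm. Check for probe drift between cells.

Pick one culture age, such as 24 hours to attach plus 48 hours of flow or static culture. Split both from one flask, matching coating, chamber, medium and confluence. Record within about an hour of stopping flow, and avoid replating, which could erase the conditioning. Flow changes cell shape and stiffness, so poke in a consistent direction relative to alignment and report threshold too. In monolayers, gap junctions can spoil the clamp, so watch for large, slow capacitance transients. If they appear, use subconfluent cultures for both groups.

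Hold at one voltage, such as minus 80 mV, at a steady temperature, and start at a fixed time after break-in. Keep series resistance below about 10 MΩ and skip fits on peaks under about 50 pA. Report the fraction remaining at the end of the step alongside tau, since the sustained current may change independently.

If you want to conclude anything about inactivation, plan cell-attached pressure clamp in both groups, whether or not the poke taus differ. Cells relax under a stationary probe, so poke decay probably includes channels closing as force fades. That could hide a real change, or create an apparent one if flow alters cell mechanics. It may not hold in your cells, so check by comparing the poke results with the current remaining after 500 ms of near-saturating suction. With poking alone, report "poke-evoked decay".

Before starting, plot your existing taus against depth, culture age, amplitude and series resistance to see which matters most. Then aim for four or five independent paired cultures with about five cells per condition, alternating recording order, analysing blind and treating each culture as the replicate.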